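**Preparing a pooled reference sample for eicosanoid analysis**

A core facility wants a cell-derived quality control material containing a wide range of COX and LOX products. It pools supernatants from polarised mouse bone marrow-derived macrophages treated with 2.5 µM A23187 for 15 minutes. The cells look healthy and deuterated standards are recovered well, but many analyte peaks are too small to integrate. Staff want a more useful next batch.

**Likely cause:** Short ionophore exposure can be a feeble trigger in this cell type, so little product forms despite sound extraction.

**Remedy:** Incubate fresh cells in PBS plus 1 mM calcium chloride with ready-made, sterile-filtered Staphylococcus aureus-conditioned medium (1% v/v, 3 hours, 37 °C). Expect a pool appreciably richer in COX and 5-, 12- and 15-LOX products, though not in platelet-activating factor.

**Verification:** Experience varies among laboratories. Before scaling up, compare a small batch with your ionophore preparation, an uninoculated-broth control and a cell-free blank.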